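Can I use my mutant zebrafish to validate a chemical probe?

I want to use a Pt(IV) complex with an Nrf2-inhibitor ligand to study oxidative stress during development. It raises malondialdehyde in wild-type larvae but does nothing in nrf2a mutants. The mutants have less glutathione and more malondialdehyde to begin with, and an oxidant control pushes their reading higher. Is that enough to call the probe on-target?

Not yet, because your mutants may never unpack the probe properly. Pt(IV) sheds its ligand upon reduction, and Nrf2 helps maintain the reductant supply. One mutation could thus explain both high resting damage and weak activation. Your oxidant control just shows that the assay has room left.

Expose both genotypes to vehicle, probe, free cisplatin, free ligand and the two together, matching doses. Cisplatin needs no reductive step, so if mutants respond to it, suspect the probe's entry or activation.

To get an actual answer, collect washed larvae at several times. Assay total platinum for uptake, then use LC-MS to quantify intact probe and detached ligand. If mutants accumulate as much but release less, activation is impaired. If both measures agree with wild type, your on-target reading gains real support.

Low glutathione doesn't prove an activation defect, and normal glutathione wouldn't rule one out, because protein cysteines can reduce these complexes. Even cell culture findings are inconsistent and may not transfer to fish, so check in your larvae before claiming either explanation.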